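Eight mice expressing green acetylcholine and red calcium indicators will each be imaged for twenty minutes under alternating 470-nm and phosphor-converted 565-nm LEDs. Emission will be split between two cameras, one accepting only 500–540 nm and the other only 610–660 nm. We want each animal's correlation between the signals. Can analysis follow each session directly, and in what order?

Two fluorophores share this tissue, and one can be mistaken for the other whenever both reach the same detector. With this 565-nm LED, stray output near 425 nm can excite the green indicator. Behind a multiband filter, the resulting green light would enter red frames and could inflate correlations.

That route requires the red camera to accept green emission, and yours rejects it. No added excitation filter or leak-testing session is needed, so analysis can follow directly.

1. Take each channel from its own camera during its own LED pulse.
2. Subtract camera offsets and register the images.
3. Compute ΔF/F with your usual haemodynamic correction.
4. Calculate the correlations, treating each mouse as one replicate.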